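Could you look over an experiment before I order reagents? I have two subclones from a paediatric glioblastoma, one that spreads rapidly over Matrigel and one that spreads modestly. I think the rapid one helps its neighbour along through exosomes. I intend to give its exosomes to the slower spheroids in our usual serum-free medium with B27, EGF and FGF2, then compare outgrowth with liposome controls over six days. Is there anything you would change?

Yes, I would order GW4869 and include exosome suppression with add-back on your first plate. Your slower cells secrete exosomes themselves, and your medium is strongly stimulating even without serum. If they are already responding fully, you could spend six days watching active exosomes appear to do nothing.

Begin by titrating the drug, which inhibits neutral sphingomyelinase, in the slower clone. Try the region of 10–20 µM and accept only a dose that leaves viability intact through day six. Next, count released vesicles per cell. Expect an incomplete drop, perhaps two thirds at best. If you cannot get a drop without harming the cells, the design will not answer your question.

Keep your planned liposome group (A) and exosome group (B), and add GW4869 with liposomes (C) and GW4869 with exosomes (D). Match DMSO across all four. Harvest exosomes from untreated donors and give 10 µg/mL of protein at plating, then every 48 hours. Maintain the inhibitor and take daily images, because slowing can appear within two days.

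Express migrated area relative to time zero. Make D − C, the rescue, your primary result. Your original comparison is B − A, while A − C measures inhibition. If that inhibition is convincing, report the recovered fraction, (D − C)/(A − C). Use independent repeats to test (D − C) − (B − A), which asks whether suppression revealed a hidden response.

Should only the inhibited cells respond, claim that donor exosomes sustain migration when the recipient's supply is cut. Find out whether the donor matters by adding back the same amount of the slower clone's exosomes. Should the drug slow cells without any rescue, try RAB27A knockdown, because disturbed ceramide metabolism could be the cause.

This approach rests on few tumour models and one inhibitor, and saturation is only a plausible explanation. I would also try less EGF and FGF2, track proliferation, and test a mock preparation from cell-free medium.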